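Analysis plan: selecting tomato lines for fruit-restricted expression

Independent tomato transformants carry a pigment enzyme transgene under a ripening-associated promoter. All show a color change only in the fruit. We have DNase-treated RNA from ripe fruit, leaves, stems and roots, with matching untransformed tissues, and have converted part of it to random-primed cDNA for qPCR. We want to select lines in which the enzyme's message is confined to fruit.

We will survey every tissue in every line, because neither the promoter nor the color pattern establishes where RNA occurs. Mouse transgenes illustrate the risk. Despite sharing a promoter, RIP-OVAhi gives thymic qPCR signal only in mature medullary epithelium, while RIP-mOVA gives it in multiple antigen-presenting populations, including dendritic cells. Antisense RNA may be responsible, and whether our plants produce any is unknown.

Lines positive only in fruit will advance without strand testing. Signal elsewhere will not yet disqualify a line, since random primers copy both strands and could make an organ without message appear positive, even with clean no-RT controls.

For those lines, reserved RNA will be reverse transcribed separately with the reverse primer for sense RNA, the forward primer for antisense RNA, and no primer for background. Substantial background will prompt a switch to tagged primers. After validating strand discrimination on known transcripts, we will use standard curves to estimate sense (S) and antisense (A) copies above background.

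We will report S and S/(S+A) by tissue. Selection will rest on S, checked by in situ hybridization.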